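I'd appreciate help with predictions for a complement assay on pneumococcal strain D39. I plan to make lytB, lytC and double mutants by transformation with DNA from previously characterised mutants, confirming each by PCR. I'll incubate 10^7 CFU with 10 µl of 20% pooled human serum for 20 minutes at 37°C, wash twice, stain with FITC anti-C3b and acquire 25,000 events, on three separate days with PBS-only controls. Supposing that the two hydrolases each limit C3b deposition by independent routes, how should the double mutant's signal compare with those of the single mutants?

Let's follow a pneumococcus through the experiment. First it takes up donor DNA, which could bring linked changes or disturb a neighbouring gene, and PCR wouldn't exclude either. But we are moving characterised mutations into a common background, and an accidental change would have to affect something like capsule strongly enough to cancel a hydrolase's contribution. That is unlikely, and complementation could address an unexpected result.

Next the cell grows and divides. Without LytB, it separates poorly from its daughters, so our lytB and double mutants should enter the serum as chains. The cytometer reads each chain as one event, and complement activated on one cell can spread to its neighbours. This could raise fluorescence per event severalfold. Would it change the order? Against lytC, chaining pushes the double mutant further upward. Against lytB, both strains are chained, so the extra loss of LytC should still show, provided their chain lengths are similar. Each CFU also contains more cells, which could stretch our small serum supply and compress the differences, so matching biomass is useful.

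Then the cell spends 20 minutes in serum, followed by washes and staining. Its thick wall protects it from complement lysis, and deposited C3b is covalently attached. If we harvest in exponential phase and keep the later steps cold and prompt, autolysis should be minor, so we should still be measuring the surface that met the serum.

We therefore expect the double mutant to give the highest signal, with both singles between it and wild type. The effects could add or multiply, and percentage positive may saturate, so we should compare fluorescence intensity too. We should also check chain length by microscopy and compare events of similar scatter before interpreting the size of the increase as C3b per cell or as proof of independent routes.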